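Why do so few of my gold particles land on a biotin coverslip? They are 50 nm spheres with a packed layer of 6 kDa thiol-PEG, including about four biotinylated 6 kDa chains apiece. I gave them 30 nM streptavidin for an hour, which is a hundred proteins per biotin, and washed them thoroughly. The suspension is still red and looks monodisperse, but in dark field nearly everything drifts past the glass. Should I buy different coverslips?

Movies like yours arise when most particles never acquire protein. Biotin gets lost inside a crowded brush as tall as its own tether, and streptavidin may bind at just 10²–10³ M⁻¹s⁻¹. Your hour would then fill roughly 1–10% of sites, whatever the molar excess. Recoat with clearly shorter filler, such as 3 kDa, or try micromolar streptavidin if the coating is fixed. Before replacing the glass, compare initial landing rates against a saturated short-filler batch at the same particle concentration. Subtract landings on blocked glass, and make sure transport is not limiting.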